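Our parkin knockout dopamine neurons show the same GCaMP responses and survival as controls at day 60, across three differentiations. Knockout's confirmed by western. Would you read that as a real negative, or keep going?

I'd read it as a real negative for resting conditions, and do one round of stress experiments before stopping. Parkin is largely inactive until mitochondria are damaged, and knockout neurons often look healthy in high-glucose, antioxidant-rich medium.

First, check that your controls use the pathway. Treat both genotypes with antimycin A and oligomycin, around 1 µM each, and blot at 3 to 6 hours for MFN2 ubiquitination and phospho-Ser65 ubiquitin. Both should be blunted in the knockout. If controls barely respond, check depolarisation with TMRM and extend to 24 hours.

Then make the cells depend on their mitochondria. Replace glucose with 10 mM galactose and use antioxidant-free B27 for about a week, adding 0, 10, 30 or 100 nM rotenone for the last 48 hours. Pilot this on controls, aiming for 20 to 30% loss, then compare genotypes across three differentiations, ideally with isogenic controls. Count TH-positive cells per well, blinded, and measure neurite fragmentation, which often precedes death. Whole-well viability can hide a selective loss. For calcium, look at recovery after repeated stimulation, since a large KCl response can saturate GCaMP.

If the survival cultures also express GCaMP, include some without it. It buffers calcium, so long-term expression could soften a calcium-dependent phenotype. I'd also stain a spare well for TH, SOX6 and calbindin, because a culture dominated by the more resistant, calbindin-positive neurons may have few vulnerable cells to lose.

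If the blot shows the defect but survival and calcium still match under stress, report the negative with confidence intervals, treating each differentiation as one replicate. Three won't exclude a small effect. I'd only go on to day 90 or beyond if ageing is central to your question and you already have the cultures.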